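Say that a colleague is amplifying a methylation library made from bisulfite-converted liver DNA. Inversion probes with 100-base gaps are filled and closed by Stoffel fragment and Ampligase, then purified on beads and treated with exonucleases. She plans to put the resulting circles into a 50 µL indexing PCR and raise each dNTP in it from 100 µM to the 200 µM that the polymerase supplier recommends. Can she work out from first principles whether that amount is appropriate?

A hasty answer would prescribe nanomolar dNTPs and starve her PCR. That advice belongs to gap filling, where 500 nM can give a smaller share of insert-containing reads than 5–50 nM, with results that vary by lab. To see which step matters, follow how a read arises.

1. A probe is closed during capture, either with an insert or without one.
2. Cleanup and digestion remove the fill reagents and linear DNA, fixing the set of circles.
3. PCR copies those circles. Nucleotides added now cannot change how they were closed.

Her requirement is therefore ordinary PCR arithmetic:

Maximum DNA mass ≈ 4 × concentration of each dNTP × volume × 310 g/mol.

At 50 nM in 50 µL, the four nucleotides total 10 pmol, enough for only about 3 ng of DNA even if all were consumed. At 200 µM they total 40 nmol, or about 12 µg, comfortably more than a library needs.

Her change comes after capture is complete and calls for no additional comparison. She should use 200 µM of each dNTP and amplify as usual.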